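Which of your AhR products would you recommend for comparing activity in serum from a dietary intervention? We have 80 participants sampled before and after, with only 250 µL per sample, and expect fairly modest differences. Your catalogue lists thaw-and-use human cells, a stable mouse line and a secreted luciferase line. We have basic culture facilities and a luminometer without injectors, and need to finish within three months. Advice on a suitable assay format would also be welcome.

We recommend the thaw-and-use human cells. Human and mouse AhR differ in their responses to dietary and microbial indoles, and a single frozen lot avoids passage drift that could obscure modest changes. With a glow-type substrate, you won't need injectors.

1. Spend the first two or three weeks on a pilot with spare pooled serum. Test 2.5, 5, 10 and 20% serum at 4 to 6 hours and at 24 hours, checking viability and recovery of a spiked agonist. Choose conditions clearly above background but well below saturation.

2. Choose the diluent during the pilot. Fresh medium can activate AhR even after dark storage, and serum suppresses this variably, which could mask modest differences. Compare adding serum to the existing medium with replacing the medium with serum in warm PBS, on several days, with and without the antagonist CH223191 at 10 µM. Look for a low, stable vehicle signal that the antagonist barely reduces. Limit PBS to about four hours, checking attachment and signal strength. Keep to one diluent, as it can change how samples rank.

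3. Use intact serum in white 96-well plates. At 10% in 100 µL, triplicates need 30 µL, so two independent runs consume about 80 µL with pipetting losses. Pure serum also avoids medium background, but triplicates at this volume would exceed your 250 µL. Aliquot at the first thaw and protect from light. Match total serum concentration across wells, and aim for replicate CVs below 15%.

4. Keep each participant's two samples on the same plate, blinded and in randomised positions. The inner 60 wells hold seven participants plus 18 wells for vehicle, pooled serum and a reference agonist curve. That means 12 plates per run, so order about 30 plates' worth from one lot to cover both runs, the pilot and repeats.

5. Normalise to the pooled serum and analyse each participant's log after-to-before ratio, comparing against a control arm if you have one. At six plates a week, measurement takes a month, leaving time for repeats.

The stable mouse line is more economical for ongoing work and well suited to dioxin-like compounds, but needs expansion time. The secreted line is useful for time courses from the same wells, although serum can raise substrate background and flash substrates may need injectors.

Before starting, check that both visits used the same collection tubes, fasting conditions and storage, and flag haemolysed samples. Handling differences could be as large as your dietary effect.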